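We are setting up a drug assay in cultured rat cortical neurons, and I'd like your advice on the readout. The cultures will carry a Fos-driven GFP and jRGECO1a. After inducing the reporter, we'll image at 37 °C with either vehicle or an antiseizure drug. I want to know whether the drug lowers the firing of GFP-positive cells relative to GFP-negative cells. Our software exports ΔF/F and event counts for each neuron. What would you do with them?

Calcium signal per spike can differ between cells sorted by a Fos reporter. In room-temperature CA1 slices from young mice, with Cal-590 dextran, reporter-positive neurons give smaller peak ΔF/F for the same spikes. The reason is undetermined, and the effect isn't established for your cultures or sensor. You should check, because weaker transients can slip below the software's threshold and make positive cells seem quieter than they are.

I would work in this order.

1. Set aside coverslips from several independent preparations. Use the assay's medium, temperature, sensor, optics and interval after induction, and include both vehicle and drug.
2. Patch adjacent positive and negative neurons while imaging. Apply 4-ms pulses at 50 Hz to produce 1, 3, 5, 7 and 9 spikes. Count the spikes that actually occur, since the drug may make some pulses fail.
3. For each group, obtain peak and integrated ΔF/F per spike and the proportion of spikes recovered at assay noise. This is the essential step. It tells you whether the readout is biased, though it cannot tell you why.
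4. Where the groups match with narrow confidence intervals, use common settings, restricted to those conditions and that interval.
5. Where they differ, compute g, the positive cells' integral per spike divided by the negative cells'. Divide the assay's positive/negative ratio of integrated ΔF/F per second by g, separately for vehicle and drug.
6. Compare the resulting firing ratios, propagating uncertainty across preparations. Show a range if g varies between short and long trains.

Treat step 5 as a starting point whose accuracy has yet to be shown. It depends on fairly linear responses and on g being the same during the assay, so don't extend it to movies taken before induction.

Cell-attached recordings from both groups would also answer your question. If you can do no electrophysiology, report the drug's effect on calcium fluorescence and leave firing out of the conclusion.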